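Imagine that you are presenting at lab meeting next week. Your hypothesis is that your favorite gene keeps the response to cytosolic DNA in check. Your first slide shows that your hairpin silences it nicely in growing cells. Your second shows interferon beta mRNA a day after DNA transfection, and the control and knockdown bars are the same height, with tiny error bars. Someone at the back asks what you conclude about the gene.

Answer "it does nothing," and you may discard a real suppressor. Your first slide describes resting cells. Stimulation can bring the silenced message back, even with no change in controls. The evidence is thin and covers only mRNA, so look for yourself.

Measure your gene in the very samples you harvested. Subtract the reference Cq, then take knockdown minus control. Two to the minus that difference is the fraction left. If it is low in mock cells but near one after DNA, your question remains open. Ask it again with a knockout or an acute inhibitor.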